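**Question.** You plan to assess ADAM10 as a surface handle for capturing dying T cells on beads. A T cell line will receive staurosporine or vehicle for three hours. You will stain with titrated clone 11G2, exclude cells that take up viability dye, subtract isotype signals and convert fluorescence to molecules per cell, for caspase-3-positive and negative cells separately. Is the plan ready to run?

**Model answer.** Nonspecific staining of leaky cells is the obvious concern, but the dye gate removes them. The weakness is that one binding site must report quantity in two physically different states. Whichever state conceals that site more will seem poorer in protein. Nerve terminals, for example, can look emptied of alpha-synuclein while retaining it, possibly because aggregation hides one antibody's site.

Here, apoptotic cells expose phosphatidylserine, which probably pulls the 11G2 epitope too near the membrane. Staining almost vanishes even as ADAM10-dependent shedding rises, so a usable handle might be rejected.

The plan is not ready, because 11G2 alone cannot compare abundance between these populations. Add an antibody to another extracellular site, validated against knockout cells and surface biotinylation. For each antibody, divide the background-subtracted apoptotic signal by its live counterpart. A much lower ratio with 11G2 would support masking, whereas similar declines would support real loss.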